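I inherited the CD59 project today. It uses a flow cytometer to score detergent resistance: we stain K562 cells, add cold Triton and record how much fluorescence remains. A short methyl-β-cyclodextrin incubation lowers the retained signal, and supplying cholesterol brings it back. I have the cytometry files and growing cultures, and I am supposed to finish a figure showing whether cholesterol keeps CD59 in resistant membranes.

I should measure phosphatidylcholine and sphingolipids along with cholesterol before I give this figure a title. Using a cytometer doesn't change what cyclodextrin extracts. A gentle dose can take out other lipids with no visible drop in bulk cholesterol, and extra cholesterol might reorder the depleted membrane well enough to hold CD59 again. My rescue would look identical either way.

I'll need vehicle, treatment, add-back and time-matched recovery flasks beside the cytometry samples, on three independent occasions at least. The recovery flask will tell me whether waiting is enough.

For the chemistry, I'll wash and homogenize the cells without detergent, clear the nuclei and spin for an hour at 100,000 × g. Part of each pellet goes to protein and cholesterol assays, and part to blots of total CD59 and flotillin, in case protein has simply been lost. The rest gets a chloroform and methanol extraction and quantitative mass spectrometry.

I want every lipid per milligram of protein, with loss calculated as 1 − treated/vehicle. Percentages could fool me, since removing one class inflates the others.

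What if cholesterol hasn't budged? I'll still run the cytometry at this dose, dividing background-corrected fluorescence after detergent by that before it. I'll cross-check on gradients, taking buoyant over total signal for CD59 and flotillin.

If cholesterol is the only casualty, and add-back normalizes both it and retention, I have support for cholesterol loss as the cause. If other lipids drop, my legend will describe a cyclodextrin-sensitive effect that cholesterol loading reverses. I'll inspect the add-back samples for cholesterol overshoot or unreplaced lipids, either of which hints at compensation. Then I'll reduce cholesterol synthesis and look for the same shift.

Reports conflict, so only my own extracts can show what K562 cells lose. Even those could hide a change confined to the cell surface.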